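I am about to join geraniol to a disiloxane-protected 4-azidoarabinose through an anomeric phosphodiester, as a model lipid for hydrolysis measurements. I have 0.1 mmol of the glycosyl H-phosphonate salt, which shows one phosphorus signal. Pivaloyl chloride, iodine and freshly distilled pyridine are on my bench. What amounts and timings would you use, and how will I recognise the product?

Put the pyridine away and use 2,6-lutidine throughout. Pyridine can attack this sugar's anomeric carbon and expel the activated phosphorus group, producing an N-glycosyl pyridinium salt in quantity. Either stage could be vulnerable, and lutidine's bulk discourages the attack, although the benefit remains unquantified.

Dry your salt by toluene co-evaporation and overnight vacuum. Stir it with 0.5 mmol of geraniol in 1 mL of dry lutidine for ten minutes, then drip in 0.25 mmol of pivaloyl chloride at room temperature. These proportions help limit the pivaloyl by-products that accompany allylic alcohols. Track conversion by ³¹P NMR, expecting about 22 hours, and stop at completion to spare the disiloxane.

Oxidise for one hour at 0 °C with 0.15 mmol of iodine in 1 mL of 50:1 lutidine/water. Add thiosulfate in triethylammonium bicarbonate, extract with chloroform, and chromatograph on silica (0–10% methanol in chloroform, 1% triethylamine). Finish with a buffer wash.

Look for phosphorus near −2 ppm in CDCl₃, coupled to the anomeric proton by 6–7.5 Hz. Simple alcohols give about 40%, and terpenols roughly 25–45%.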